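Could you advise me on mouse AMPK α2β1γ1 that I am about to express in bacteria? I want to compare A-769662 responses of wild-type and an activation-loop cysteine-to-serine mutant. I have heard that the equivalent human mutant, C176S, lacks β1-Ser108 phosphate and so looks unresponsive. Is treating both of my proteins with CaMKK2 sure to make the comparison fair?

It is a sensible first attempt, but you need to verify it. The missing phosphate is known for human α1β1γ1 from E. coli Rosetta (DE3), and your complex may differ. Because pSer108 stabilises the drug pocket, unequal amounts can make a functional mutant look defective.

Purify both together and blot for pSer108, pThr172 and total β. Try A-769662 plus AMP to check the untreated mutant's function. Then incubate both with CaMKK2 and MgATP until both sites plateau, confirming occupancy by mass spectrometry where possible. Compare the drug curves once the occupancies agree.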